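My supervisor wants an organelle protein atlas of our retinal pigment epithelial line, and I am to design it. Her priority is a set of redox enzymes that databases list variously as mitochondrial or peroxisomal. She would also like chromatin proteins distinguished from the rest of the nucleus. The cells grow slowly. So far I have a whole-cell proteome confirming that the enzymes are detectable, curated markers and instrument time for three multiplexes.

Which physical property will tell her two organelles apart? My instinct is to use a gradient for purity, but classification only requires profiles that differ consistently. Equilibrium banding reflects density, while pelleting speed goes with the density excess over the medium times diameter squared. Peroxisomes span roughly 0.4–0.8 µm and mitochondria reach about 2.5 µm. That is probably why closely spaced spins can distinguish them better than 8–18% iodixanol does. Spins also need only about a quarter of the cells, so I accept their lower overall resolution and will add a separate chromatin preparation.

At the bench, I'll break the cells gently in isotonic sucrose without detergent and clear intact ones at 200 × g. Nine ever harder spins follow, the last near 120,000 × g. Those pellets and the remaining supernatant make ten samples, labelled together in one isobaric multiplex per replicate.

At the computer, I'll divide each protein's values by their total and look beyond the first two principal components, as some compartments emerge late. Every pair gets two scores from the complete profiles: mean Euclidean distance between the marker sets over mean distance within the first, then within the second. Scores around one signal trouble, most likely for ER against peroxisomes, ER against plasma membrane and lysosomes against mitochondria. Endosomes can mimic peroxisomes, so their markers go in too. Whatever stays unresolved gets merged before classification, which I'll assess by cross-validated marker F1. Placing a little over a third of proteins confidently would be reasonable.

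How far can I trust this? The ranking comes from a single human line, and iodixanol behaves differently in different hands. For mouse liver, a denser gradient after pelleting separates the two well, with peroxisomes on the dense side. Before using any instrument time, I'll fractionate one small batch and confirm that catalase and citrate synthase peak apart.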